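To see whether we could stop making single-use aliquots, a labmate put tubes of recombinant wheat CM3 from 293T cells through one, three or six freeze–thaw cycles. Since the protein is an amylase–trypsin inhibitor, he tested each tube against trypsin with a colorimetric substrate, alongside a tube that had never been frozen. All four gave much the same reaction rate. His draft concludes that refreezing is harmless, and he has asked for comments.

First compare the unfrozen tube with buffer alone, because equal rates may mean that nothing inhibited. Human-cell CM3 can be inactive against trypsin from the outset, and against α-amylase too. Repeat the comparison using α-glucosidase, which has the best support as a target for this material. Since that support is limited, establish that unfrozen CM3 inhibits in a dose-dependent way while a mock preparation does not. Then titrate each tube in matched buffer and calculate 100 × IC50(unfrozen) / IC50(thawed) as the percentage retained. Keep making aliquots until then.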